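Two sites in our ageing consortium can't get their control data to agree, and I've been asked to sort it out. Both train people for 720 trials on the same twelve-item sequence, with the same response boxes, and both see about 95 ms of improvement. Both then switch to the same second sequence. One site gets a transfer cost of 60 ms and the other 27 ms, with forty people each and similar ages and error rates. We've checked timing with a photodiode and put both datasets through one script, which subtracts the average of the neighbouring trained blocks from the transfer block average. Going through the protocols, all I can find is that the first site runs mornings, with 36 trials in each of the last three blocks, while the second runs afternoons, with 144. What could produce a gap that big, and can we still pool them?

Block length is the likeliest cause. A 144-trial transfer block gives twelve passes through the new sequence rather than three. People can start adapting within two or three, so the longer block's average cost shrinks. Readjusting can also slow the start of the following trained block, shrinking it further. Time of day is a weaker candidate, given the matching improvement.

Rescore both sites using the first 24 transfer trials against the last 24 trained trials before them. Omit the following block, since it comes after unequal exposure and, at the first site, may be mostly readjustment. Plotting by cycle should show both sites starting with a similar cost, which then fades across the longer block.

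If they converge, pool the rescored data with site as a factor, and standardise block length from now on. Short windows are noisy, so check split-half reliability before using individual scores. If the gap remains, estimate age effects within each site and combine those, and cross both block lengths with both session times in a small follow-up.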